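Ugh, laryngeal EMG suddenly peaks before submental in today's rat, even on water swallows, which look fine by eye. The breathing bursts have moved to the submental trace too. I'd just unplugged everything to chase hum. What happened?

You almost certainly swapped the laryngeal and submental leads when you plugged back in. Submental activity normally leads the swallow, and the breathing bursts are usually on the laryngeal channel, so one swap explains both changes and the normal-looking swallows.

Trace each pair from the rat through the preamp and amplifier to the digitizer, since the swap could be at any connection. For a quick confirmation, gently tap the submental wires near the animal and see which trace jumps. Swap them back, then give a water bolus and check that submental leads again and the breathing is back on laryngeal.

If the cabling is right, check whether the software reloaded a different channel map. If that's right too, inspect the electrodes for a tugged wire, make sure each differential input has both wires from the same muscle, and reinsert any that have moved.

The recordings made since replugging should be usable once you've confirmed the swap. Note the time and relabel them in analysis, leaving the raw files intact. Check whether the two channels had different gains or filters before comparing amplitudes or fine timing. Matching colored tape on each plug and socket will make the next hum hunt safer.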